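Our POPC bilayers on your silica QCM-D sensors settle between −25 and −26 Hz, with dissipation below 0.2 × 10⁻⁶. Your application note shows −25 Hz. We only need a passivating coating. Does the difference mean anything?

No, that difference is within normal variation. A shift of −25 to −26 Hz with dissipation below 0.2 × 10⁻⁶ is what a complete POPC bilayer on silica should give, and small differences between sensors or a little baseline drift easily account for 1 Hz. A significant number of intact vesicles would give both a larger shift and clearly higher dissipation, so you can keep your protocol as it is.

For passivation, the useful check is whether anything sticks. Once the baseline is steady, flow BSA at about 0.1 mg/mL for ten minutes and rinse. A lasting change of less than about 1 Hz indicates good coverage. It is worth doing the same once with your actual sample at its working concentration, since some molecules bind to the lipid itself.

Keep the coating under liquid and use degassed buffer, because a passing air bubble will strip it. If you change buffers, take a new baseline before adding sample.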